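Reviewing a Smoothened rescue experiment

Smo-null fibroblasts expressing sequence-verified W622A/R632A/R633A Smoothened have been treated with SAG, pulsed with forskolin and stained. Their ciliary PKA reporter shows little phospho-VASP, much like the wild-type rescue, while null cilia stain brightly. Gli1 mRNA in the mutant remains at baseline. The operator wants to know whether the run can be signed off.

Smoothened can suppress this reporter without switching on transcription, and that is the expected behavior of this mutant. Rejecting the run because the assays disagree could discard a valid result.

Record each outcome separately, and do not interpret dim staining as pathway activation or intact PKA binding. To show that your assay detects weakened suppression, add A635S, engineered to change the pseudosubstrate into a substrate. Expect brighter cilia than with wild type. This pattern has limited support and is not seen uniformly across laboratories, so confirm it at matched ciliary Smoothened levels.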